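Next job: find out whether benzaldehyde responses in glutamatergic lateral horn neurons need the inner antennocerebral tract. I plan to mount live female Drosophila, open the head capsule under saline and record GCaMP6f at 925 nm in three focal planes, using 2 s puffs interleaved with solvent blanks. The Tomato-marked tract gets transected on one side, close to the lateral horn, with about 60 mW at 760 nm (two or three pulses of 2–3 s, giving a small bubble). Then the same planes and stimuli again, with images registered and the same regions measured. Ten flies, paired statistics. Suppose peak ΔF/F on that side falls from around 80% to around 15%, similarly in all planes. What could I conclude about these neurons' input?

I'll follow the signal from the antenna. Benzaldehyde drives projection neurons, whose main excitatory route to the lateral horn is the inner tract, so cutting it should remove much of the drive. The middle tract is mostly inhibitory, so nicking it would tend to raise responses. Spared fibres, the outer tract or contralateral input could supply a remainder.

Next, the recipient neurons must still work. Could the laser have silenced them, or the brain generally? It would have to remove about four-fifths of the response throughout the imaged depth. A small bubble from focused infrared light indicates damage concentrated near the focus, and I would expect collateral injury to be worst in the nearest plane. Similar losses in all three fit lost input better. Brain-wide failure from so small a lesion is unlikely, and the intact side would readily reveal it, along with any rundown.

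Finally, calcium becomes fluorescence divided by baseline. Bleaching largely cancels in that ratio, and registration handles lateral movement. Injury could raise resting calcium and compress ΔF/F, but a fall this large would need conspicuous, sustained brightening across the regions, which I could see in the existing images and wouldn't expect far from the cut.

I would conclude that most of these neurons' benzaldehyde response, roughly 80% of the measured peak, depends on the ipsilateral inner antennocerebral tract. That doesn't establish direct synapses, since the drive could pass through other neurons. The remaining 15% ΔF/F, if above the solvent blank, could reflect either an incomplete cut or another route.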